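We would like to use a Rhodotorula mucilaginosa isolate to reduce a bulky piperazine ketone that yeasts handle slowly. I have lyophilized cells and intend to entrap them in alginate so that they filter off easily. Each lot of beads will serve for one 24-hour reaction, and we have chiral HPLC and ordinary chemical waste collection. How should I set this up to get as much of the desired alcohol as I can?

The usual approach is to gel in calcium chloride and validate the beads on an easy ketone, but that cannot tell you whether another gel would take your real substrate further. With Candida parapsilosis WY12, fresh zinc beads add around 10–30 percentage points in a day on a narrow range of slow piperazine ketones, although the two gels look almost identical on easy ones. Whether Rhodotorula benefits is unknown, so compare them on your own ketone.

1. Make one slurry. Stir 0.8 g sodium alginate in 40 mL water for an hour at 50 °C, cool it, and stir in 4.0 g dried cells in 20 mL water for an hour more.
2. Divide it equally. Drip one half into chilled 2% w/v zinc chloride and the other into chilled 2% w/v calcium chloride, aiming for 1.5–2.0 mm beads.
3. Cure both for 12 hours. Wash each lot three times with 100 mL of 50 mM Tris, pH 7.5, and collect the zinc liquids for disposal.
4. Set up three flasks per gel with 10 mM ketone and 4% v/v isopropanol in 25 mM Tris, pH 7.0. Start from 300 mg wet beads per mL, adjusting so that all flasks hold equal cell mass, and confirm that their pH matches.
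5. Shake at 30 °C. Measure conversion at 2, 4, 8 and 24 hours, and enantiomeric excess at the end.

If neither lot converts your substrate, give both an easy ketone. Remake any beads that fail on it, and move to another catalyst if both prove active.

Otherwise, keep calcium if zinc ties or falls behind. If zinc leads by more than the scatter among replicates and is equally selective, adopt fresh zinc beads for your reactions.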